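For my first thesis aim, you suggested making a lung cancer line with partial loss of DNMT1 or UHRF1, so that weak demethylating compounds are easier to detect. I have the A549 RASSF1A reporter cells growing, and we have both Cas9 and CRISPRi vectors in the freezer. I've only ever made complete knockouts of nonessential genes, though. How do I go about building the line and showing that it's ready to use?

I'd use CRISPRi against DNMT1, with UHRF1 as a backup. Complete loss of either is poorly tolerated, and CRISPRi gives you a range of knockdowns without relying on a lucky Cas9 allele.

First check that your vectors' markers don't clash with the reporter, and run antibiotic kill curves. Make a stable dCas9-KRAB population, then separately introduce four or five guides per gene and two nontargeting controls, at an MOI around 0.3. Choose guides from a published library, within about 50 bases upstream to 300 downstream of the transcription start site, including some lower-ranked ones for milder knockdown.

At 7 to 10 days, measure knockdown by qPCR and western, using a dilution series of control lysate for quantification. Keep pools spanning roughly 10 to 40% residual protein and freeze them early. Grow them for another three weeks, because methylation erodes over successive divisions and a silent reporter can turn leaky.

Next, compare them with controls across a decitabine dilution series, about 1 nM to 1 µM, refreshed daily for three days. Read reporter and viability around day five. Choose the pool that responds at the lowest dose while keeping low background and reasonable growth. If pools drift or respond unevenly, isolate clones and keep two or three. If every guide is too strong, try mismatched guides to weaken repression.

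I'd call the line ready when it responds to at least threefold less decitabine in three independent runs, gives a Z′ above 0.5 in your screening format, and holds its knockdown and background over ten passages. Confirm sensitisation with low doses of GSK3685032, a noncovalent DNMT1 inhibitor, and check that induction comes with RASSF1A promoter demethylation by bisulfite sequencing. A second guide giving the same result argues against off-target effects.

Also check what else wakes the reporter. With scarce, truncated DNMT1, EZH2 or HDAC inhibitors alone can induce a promoter that stays methylated, probably because DNMT1 helps recruit those repressors. A simple knockdown may differ, so test 1 µM tazemetostat and 300 nM mocetinostat separately for 72 hours, alongside your control and UHRF1 pools. If the DNMT1 line responds, a UHRF1 pool that doesn't makes a useful counterscreen. Either way, bisulfite-sequence before calling a hit demethylating.

Allow about three months, then bank plenty of mycoplasma-tested vials and start each screen from a fresh thaw.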